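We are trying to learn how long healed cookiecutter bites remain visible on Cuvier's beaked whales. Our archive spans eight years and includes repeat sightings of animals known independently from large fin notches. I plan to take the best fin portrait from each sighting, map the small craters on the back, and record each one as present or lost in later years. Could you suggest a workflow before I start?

Choosing the best fin portrait is standard, but it favors broadside views, in which a shallow crater may barely show. The same crater can be plainer from an oblique position, so you could record a loss when only the view has changed.

Use the portraits to establish identity, then return to each complete surfacing sequence for the scars. Hold on to all frames with readable skin, including faraway, angled, and partial ones. Select the clearest for every region, side, and viewing direction.

Assess those images on two qualities only. Give focus 1, 4, or 9 and contrast 1, 3, or 9, with 1 best, so that a total of 7 or less is good or excellent. Log angle and fin visibility apart from this, without letting them disqualify a crater image.

Have two examiners inspect all retained views before calling a scar lost, and mark poorly shown regions as unassessable. Support for the viewing effect is informal, so map some sightings from portraits alone and see whether oblique frames restore any missing scars.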